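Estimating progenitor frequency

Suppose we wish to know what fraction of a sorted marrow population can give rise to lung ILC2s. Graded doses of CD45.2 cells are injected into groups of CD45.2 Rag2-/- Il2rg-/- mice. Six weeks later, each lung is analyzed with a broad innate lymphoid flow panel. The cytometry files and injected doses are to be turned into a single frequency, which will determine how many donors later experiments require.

The customary analysis calls a mouse positive if it has Lineage- CD127+ Gata3-high cells, but these recipients may supply such cells themselves. With a shared CD45 allele, failed grafts then score as successes. Since the estimate rests on the fraction of negative mice, progenitors appear too common, and later experiments receive too few cells.

Sound scoring therefore matters more than the choice of fitting software. First, examine uninjected animals given the same conditioning. Descriptions of the residual lung population are few and not all laboratories find it, so its size must be established locally. Next, narrow the Gata3-high RORγt- gate to cells expressing both ST2 and CD25, which the host population lacks. Confirm that this gate is virtually empty without a graft and well filled after wild-type marrow transfer. Call a recipient positive only if its absolute count clearly exceeds the uninjected range.

Then fit the single-hit model, F = exp(-f × d), where F is the fraction of negative mice at dose d. The fitted f is the frequency of cells that engraft and yield detectable mature ILC2s.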